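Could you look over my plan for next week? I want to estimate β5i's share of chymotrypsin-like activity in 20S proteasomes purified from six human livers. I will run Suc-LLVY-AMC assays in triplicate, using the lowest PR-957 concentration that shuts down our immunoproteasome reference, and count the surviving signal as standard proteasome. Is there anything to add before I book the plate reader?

Add purified β1–β2–β5i proteasome to your calibration. This intermediate takes more PR-957 to block fully than immunoproteasome does, so your liver estimates may credit some of its activity to standard particles.

Titrate it beside standard proteasome and immunoproteasome using Suc-LLVY-AMC. If your planned concentration blocks it, carry on. If activity survives, first try a higher dose, starting with 1 µM for 30 minutes at 37°C. Watch the standard curve, because high doses inhibit β5 too. Run the livers at the lowest dose that stops the intermediate while leaving standard proteasome intact.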